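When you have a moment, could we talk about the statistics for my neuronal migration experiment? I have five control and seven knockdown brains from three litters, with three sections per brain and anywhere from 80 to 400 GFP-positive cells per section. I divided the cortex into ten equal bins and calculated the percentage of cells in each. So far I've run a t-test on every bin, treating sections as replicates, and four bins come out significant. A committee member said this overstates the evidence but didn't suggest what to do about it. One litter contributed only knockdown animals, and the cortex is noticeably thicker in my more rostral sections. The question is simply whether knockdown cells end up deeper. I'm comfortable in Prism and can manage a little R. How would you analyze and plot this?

Reduce each brain to one number, its mean relative cell depth, and compare those. Your committee member is right: sections from one brain aren't independent, and neither are ten bins that sum to 100%. Your n is five and seven.

Express each cell's depth as a fraction of local cortical thickness, from 0 at the pia to 1 at the ventricle, or whichever lower boundary you used. If you only have bin counts, use the midpoints (0.05, 0.15 and so on). Average within each section, then across the three sections. This handles thickness, but check that both groups cover similar rostrocaudal levels, since migration timing varies too.

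In R, with one row per brain, run fit <- lm(depth ~ treatment + factor(litter), data = d), then summary(fit) and confint(fit). Report the treatment difference, its 95% confidence interval and the two-sided p value. The knockdown-only litter contributes nothing directly to that difference, because its litter and treatment effects can't be separated. Keep it in, and confirm that the two mixed litters agree in direction. If section levels are unbalanced, use a section-level mixed model, adding level as a covariate and brain as a random effect.

In Prism, plot one dot per brain, colored by litter, with group means. Beside it, show the ten-bin profile as mean and SD across brains, pia at the top, without per-bin stars.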